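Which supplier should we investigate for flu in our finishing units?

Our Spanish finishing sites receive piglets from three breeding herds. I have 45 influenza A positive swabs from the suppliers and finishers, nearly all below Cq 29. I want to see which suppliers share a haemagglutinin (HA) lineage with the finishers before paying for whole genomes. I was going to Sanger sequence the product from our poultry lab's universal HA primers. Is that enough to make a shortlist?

Lineages can give you a shortlist, but those primers could hide the supplier you are looking for. On European pig swabs, a universal pair validated mainly in birds may leave four-fifths or more without sequence, strong positives included. Poor primer fit is the probable reason, so give each swine lineage its own pair.

Download recent regional sequences and make four alignments: avian-like H1, human-like H1, pandemic H1 and H3. From each, pick primers amplifying about 180–230 bases across the cleavage site, keeping degenerate bases few and the 3′ ends well matched. Mix them at 0.2 µM each in a one-step RT-PCR, using 45 cycles with annealing at 55°C. Gel-purify, sequence and compare with references.

Most swabs at your Cq values should work, although the evidence is slim, so try known positives of each lineage first. Never clear a supplier because its swabs failed. Since you mix piglets, consider lineage-specific RT-qPCR to reveal minority infections too. Then buy genomes for the matching herds, because sharing a lineage does not establish transmission.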